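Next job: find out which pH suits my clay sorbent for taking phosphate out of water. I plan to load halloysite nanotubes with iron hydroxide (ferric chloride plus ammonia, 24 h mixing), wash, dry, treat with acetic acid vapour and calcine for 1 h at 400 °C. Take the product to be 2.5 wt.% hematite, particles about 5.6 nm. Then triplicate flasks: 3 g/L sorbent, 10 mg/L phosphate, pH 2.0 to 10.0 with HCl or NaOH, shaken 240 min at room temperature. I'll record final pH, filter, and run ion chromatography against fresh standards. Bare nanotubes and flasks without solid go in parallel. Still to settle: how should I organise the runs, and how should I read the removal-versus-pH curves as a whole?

The dose sets the scale: complete removal corresponds to 3.3 mg phosphate per gram. The hematite, at 75 mg/L and roughly 200 m²/g, could bind something like a third of the phosphate. The clay's aluminol sites should therefore contribute appreciably, making the bare-tube curve essential.

The main risk is pH drift, since oxide surfaces can shift these weakly buffered solutions by a unit or more. That could misplace an optimum, but the recorded final pH deals with it. Acid dissolution is another possibility, although four hours at room temperature should leach little except near pH 2. Measuring dissolved aluminium and iron there would help explain any dip. Chloride from acidification reaches roughly 350 mg/L, but normally elutes well before phosphate, and the solid-free flasks would reveal interference.

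The plan can go ahead. Use one sorbent batch and run three blocks, each containing modified tubes, bare tubes and solid-free flasks at every pH. Calculate removal against the matching solid-free flask and plot it against final pH. Expect strongest uptake in acidic to near-neutral water, possibly a dip at pH 2 where much of the phosphate is uncharged, and a decline in alkali as the surface becomes negative and hydroxide competes. The gap between the curves shows the net benefit of the whole modification. Choose a working range from the broad maximum, valid for this dose and contact time. If removal flattens near 100%, repeat that range with less sorbent to resolve it.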